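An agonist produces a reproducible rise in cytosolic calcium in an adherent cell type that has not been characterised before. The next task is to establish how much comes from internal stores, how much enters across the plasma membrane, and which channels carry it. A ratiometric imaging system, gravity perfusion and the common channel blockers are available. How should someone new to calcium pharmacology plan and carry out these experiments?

Start by comparing responses with and without extracellular calcium, then use blockers on each component. Usually, stores supply the early spike and entry sustains the plateau.

1. Load with 2 µM Fura-2 AM for 30 to 45 minutes at room temperature, wash, and wait 20 minutes. Perfuse HEPES-buffered saline at 1 to 2 ml/min and collect background-subtracted ratios every 1 to 2 seconds.

2. Switch between two reservoirs of plain buffer to check for flow responses. Then find an agonist concentration giving about 80% of maximum.

3. Replace the usual 2 mM calcium with 0.5 mM EGTA, keeping magnesium, one minute before stimulation. Longer exposure can drain stores. The remaining response is release, and the difference from control estimates entry. Restore calcium with agonist still present to see entry directly.

4. Apply 1 µM thapsigargin in calcium-free buffer for about ten minutes. Loss of the subsequent agonist response implicates the endoplasmic reticulum. Restoring calcium after thapsigargin alone reveals store-operated entry.

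5. Test entry with 1 µM gadolinium or 3 to 10 µM BTP2 for store-operated channels. Preincubate BTP2 for at least 15 minutes, and keep gadolinium away from EGTA, phosphate and bicarbonate. A response to 50 mM KCl, replacing NaCl, supports voltage-gated channels. If you see one, try 1 µM nifedipine, protected from light, for L-type channels. If entry resists these blockers, consider TRP or P2X channels.

6. Test release with 1 to 3 µM U73122 for phospholipase C, alongside its control U73343, and check for ryanodine receptors with 10 mM caffeine.

Use a fresh coverslip per condition, interleave vehicle controls, and repeat on at least three independent cultures. Record each blocker's wash-in from a drug-free baseline. Nifedipine, for example, can itself raise calcium in some non-excitable cells, shrinking the apparent agonist response. If that happens, use an unrelated blocker. Compare baseline, peak, plateau and area over a fixed window, averaging cells within each coverslip.

Before naming a channel, confirm with an unrelated blocker or knockdown. In particular, 2-APB and SKF-96365 hit too many targets to settle it.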